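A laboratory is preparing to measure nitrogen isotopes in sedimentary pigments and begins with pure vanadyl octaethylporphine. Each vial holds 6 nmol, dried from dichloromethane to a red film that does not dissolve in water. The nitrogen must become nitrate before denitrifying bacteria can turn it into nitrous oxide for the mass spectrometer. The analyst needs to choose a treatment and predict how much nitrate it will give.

Add 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, cap tightly, and autoclave, starting with 55 minutes at 120°C. Expect nearly complete conversion, or about 24 nmol of nitrate. Although an insoluble film seems to call for ultraviolet pretreatment, this reagent digests it directly. Poor recoveries with weaker recipes probably reflect insufficient base, since the decomposing persulfate itself consumes about 0.1 M hydroxide. The evidence is limited to pure standards, so confirm that blank-corrected nitrate approaches four moles per mole of pigment, and check alkalinity first if it does not.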